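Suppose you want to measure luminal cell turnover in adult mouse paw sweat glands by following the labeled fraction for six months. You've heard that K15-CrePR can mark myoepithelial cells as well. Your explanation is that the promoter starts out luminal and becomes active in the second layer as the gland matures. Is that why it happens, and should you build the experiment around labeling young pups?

Do plan around it. Adult induction marks both layers, so a steady labeled fraction couldn't tell you that luminal cells renew themselves. Labeled myoepithelial cells might be supplying replacements.

Promoter activity in mature myoepithelial cells is the likely cause, since K15 antibody and a K15-GFP transgene both mark that layer without Cre. Your story about maturation, though, is only a possibility. The promoter could be faintly active there all along, showing up with a more sensitive reporter or more RU486.

Induction at postnatal days 5–9 has been described as luminal-only with LacZ, but not every lab's results agree. So try it with your own reporter and dose, housing vehicle controls apart. At day 22, stain for K8 and smooth muscle actin and count each layer. You need good luminal labeling, with next to none in myoepithelial cells or controls.

If it passes, stop dosing, age both groups, and stain both at the end, because we don't know that selectivity persists. For this project, then, begin with the pups, and commit the six months after they pass.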